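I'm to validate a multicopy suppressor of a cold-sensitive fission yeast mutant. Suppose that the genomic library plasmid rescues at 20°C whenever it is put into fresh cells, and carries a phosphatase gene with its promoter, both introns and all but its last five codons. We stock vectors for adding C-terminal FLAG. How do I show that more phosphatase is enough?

A chromosomal revertant would be the usual worry, but rescue in fresh cells disposes of that.

What bothers me is that both convenient constructs put something extra on the protein, and additions can change what a protein touches. In Toxoplasma, a kinase carrying a fluorescent degradation tag can impair gliding before anyone triggers its removal, probably through bulk, so the supposedly normal control is already abnormal.

My library clone will read on into vector, and FLAG would merely substitute another tail. In budding yeast, both kinds of ending can produce rescue that the normal protein lacks. I can only suspect that here, but their agreement could make me overstate the phosphatase's role.

I'll sequence both junctions and translate to the first stop. Then I'll put the complete, untagged gene, with native promoter and 3′ UTR, into the same vector, and plate it alongside the library clone and empty vector at 20°C. I need comparable growth before writing "dosage suppressor".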